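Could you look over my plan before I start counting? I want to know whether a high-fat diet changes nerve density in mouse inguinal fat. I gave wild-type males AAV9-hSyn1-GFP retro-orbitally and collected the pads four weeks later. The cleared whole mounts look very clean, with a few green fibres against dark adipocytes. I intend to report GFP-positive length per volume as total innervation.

That total could omit most of the nerves. In this depot, systemic AAV9-hSyn1 can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive axons, although most local nerves contain synapsin. Anti-GFP staining will not recover them. Repeat with AAV9-EF1α-GFP, giving 1e12 vector genomes retro-orbitally and waiting four weeks. EF1α reaches both classes with less adipocyte signal than CAG. Identify fibres by co-staining for TH and CGRP, and measure away from labelled cells. Results differ between labs, so first check what fraction of each stained class carries GFP in a few of your own mice.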